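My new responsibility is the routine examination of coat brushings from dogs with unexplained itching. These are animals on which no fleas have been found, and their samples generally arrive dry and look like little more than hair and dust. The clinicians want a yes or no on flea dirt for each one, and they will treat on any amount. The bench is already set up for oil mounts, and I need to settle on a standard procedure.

What stands out is that these samples look almost clean, yet any amount counts. The positives will often hinge on one or two particles, and that is where microscopy is weakest. A fragment blends into the debris in oil, while on wet paper its blood can spread into a mark that is hard to overlook.

My routine will start with removing hair and any bloody crusts, then making two equal dry portions. The first gets three drops of water on white blotting paper and ten minutes to dry, after which I knock the debris off and check for reddish halos. The second goes into liquid paraffin for a full scan at ×40 total magnification. I am keeping the slide because it occasionally catches dark red particles when the paper is blank, and it lets me look for mites.

I will answer yes if either portion is positive, and flag paper-only results for a skin check in case the blood came from scratching. The evidence for paper's advantage is fairly thin, so I will log both readings and see how often each adds a positive here.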